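A yeast biologist would naturally assume that no clearing, no death stain and normal colony counts mean that a lawn has ignored its killer neighbour. Yet the cells may be elongating. All three readouts ask about inhibition or death, so all three miss it.

A biochemist is similarly reassured when several antibodies pick one band on a blot. That band can be the wrong protein, probably because the antibodies recognise overlapping regions and cross-react alike. Adding tests helps little when they can all go wrong for one reason.

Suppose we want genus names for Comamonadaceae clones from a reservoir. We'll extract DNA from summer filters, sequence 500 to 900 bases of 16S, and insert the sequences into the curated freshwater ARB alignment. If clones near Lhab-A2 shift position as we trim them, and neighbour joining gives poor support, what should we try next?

You'll be tempted to try more algorithms until two agree. But that varies only the last stage, and carries any earlier error forward. The algorithms would be our yeast readouts or our antibodies, and the thing they all lean on is the alignment. With genera only a few bases apart, they could converge on a false *Limnohabitans* assignment.

The curated references themselves may be the trouble. Lhab-A2 appears to join genuine *Limnohabitans* to relatives of *Polaromonas*.

So go back a stage. Export the references and add near-full-length cultured representatives of all neighbouring genera, including those two, *Rhodoferax* and *Curvibacter*. Delete the gaps and let MAFFT align references and clones together. Then build likelihood and Bayesian trees, both untrimmed and trimmed to the common region. Trust groups supported at both lengths. For clones that still wander, report just the family and database label.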